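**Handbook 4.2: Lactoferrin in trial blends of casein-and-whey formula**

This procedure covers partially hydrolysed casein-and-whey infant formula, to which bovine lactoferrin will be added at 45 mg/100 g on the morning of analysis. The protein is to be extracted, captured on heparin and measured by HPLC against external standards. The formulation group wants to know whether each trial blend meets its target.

1. Prepare triplicates with and without an extra 45 mg/100 g. One pH 8 phosphate extraction misses about half the added lactoferrin in some such formulas; labs' results differ, so check yours.
2. Extract twice with warm 200 mM phosphate, pH 8, since that may suffice.
3. Divide the measured increase by the addition, because external standards ignore preparation losses.
4. At 90–110%, keep this extraction. Below 90%, switch to 200 mM phosphate, 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20, pH 6.0, which largely prevents the loss.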